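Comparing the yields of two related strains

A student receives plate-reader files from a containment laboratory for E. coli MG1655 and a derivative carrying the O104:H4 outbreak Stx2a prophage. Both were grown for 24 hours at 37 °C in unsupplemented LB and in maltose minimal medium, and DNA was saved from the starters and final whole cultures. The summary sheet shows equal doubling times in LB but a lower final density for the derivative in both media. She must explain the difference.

Such numbers can arise when a culture grows normally and then lyses. In LB, K-12 carrying this phage or a close relative can peak near the onset of stationary phase and sink to roughly 10-30% of the parent's final OD. Unprovoked prophage induction is the likely cause, although the evidence is limited and the trigger unknown. Reading the endpoint as metabolic burden overlooks the cells that grew and died.

Plot the entire curve, and report doubling time, peak OD, final OD and fractional loss, 1 − final/peak. Then measure a phage gene and a chromosomal reference by qPCR. Subtract the reference Ct from the phage Ct to obtain ΔCt, and subtract the exponential starter's ΔCt from the final culture's to obtain ΔΔCt. The fold increase is 2^(−ΔΔCt).

A decline accompanied by a large increase supports induction. Analyze maltose separately, because defects that do not track copy increases support an additional metabolic cost.

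Always check the phage's identity before predicting a crash. Lysogens of 933W, another Stx2a phage, can release no detectable phage when uninduced.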